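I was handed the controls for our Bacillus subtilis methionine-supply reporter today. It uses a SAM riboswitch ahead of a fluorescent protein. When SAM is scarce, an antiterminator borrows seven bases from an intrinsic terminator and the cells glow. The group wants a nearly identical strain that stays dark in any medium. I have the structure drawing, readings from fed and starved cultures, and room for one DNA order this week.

My first thought is to swap the partners in all seven affected terminator pairs. That would ruin the antiterminator while preserving the hairpin's pairing, GC content and U-tract. But I need a hairpin that stops polymerase, and those properties don't promise one. Just four swaps beside the loop can make a terminator leak. My dark control could come out permanently lit.

A good predicted folding energy won't reassure me, since nobody has established why this damage occurs. The figure of four also comes from just one terminator in E. coli, so I must find the limit in Bacillus myself.

I'll mark the seven pairs whose 5′ bases are borrowed and order two cumulative sets, one starting nearest the loop and one from the far end, each growing by a single swap. The far end may be more forgiving. I won't economize by skipping sizes, because perhaps only the double and triple will work.

The essential addition is a partner for every design, wild type included, that lacks the aptamer and the upstream antiterminator strand. With nothing competing, it shows whether that particular terminator works. A U-tract mutant couldn't tell me that.

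I'll read the complete switches fed and starved, in replicate, beside their partners. Each partner's readthrough is (F − B)/(C − B), where F is its fluorescence, B comes from cells without a reporter, and C comes from a matched terminator-free reporter. I'll accept only values close to wild type, considering both the noise and the sensor's range.

If a switch and its partner both glow, I have damaged the terminator. If only the switch glows, the antiterminator may have survived a small change, or upstream RNA may be folding unexpectedly. I want the fewest swaps that give darkness in both media with a normal partner, supported by agreement between the sets. Should none qualify, I'll change the upstream antiterminator strand wherever the aptamer allows.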